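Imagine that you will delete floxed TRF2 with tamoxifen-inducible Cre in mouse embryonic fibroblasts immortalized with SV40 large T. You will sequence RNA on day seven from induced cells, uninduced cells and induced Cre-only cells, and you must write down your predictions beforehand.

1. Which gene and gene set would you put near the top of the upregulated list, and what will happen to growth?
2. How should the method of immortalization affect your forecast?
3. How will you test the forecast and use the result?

1. Put Cdkn1a, which encodes p21, among the top hits, and predict a rise in the p53 target set. The cells will stop proliferating.

2. It should not remove these genes from the list. It is tempting to argue that large T inhibits p53 and that its targets must therefore stay flat, but that forecast misses one of the strongest hits. The targets rise in these cells, probably because uncapped telomeres signal strongly enough to activate p53 despite large T.

3. Confirm the deletion in the day-seven cultures. Rank genes by differential expression against each control, test for enrichment of the Hallmark p53 set, and look individually at Cdkn1a, Mdm2 and Gdf15. A joint rise demonstrates responsive targets, without showing that p53 is at full strength. Should they stay flat despite good deletion, take questions about the p53 response to primary cells. If they rise as predicted, report them as hits, and do not attribute the absence of any other expected change to large T having silenced the pathway.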